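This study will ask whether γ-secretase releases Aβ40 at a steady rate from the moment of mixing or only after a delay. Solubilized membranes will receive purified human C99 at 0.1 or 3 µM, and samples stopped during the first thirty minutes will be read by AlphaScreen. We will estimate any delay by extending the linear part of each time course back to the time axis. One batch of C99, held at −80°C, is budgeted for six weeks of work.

A hasty fit could assign the enzyme a delay that belongs to the substrate stock. In one such AlphaScreen assay, flash-frozen C99 reportedly yields erratic, disproportionate readings at low substrate while remaining very active at saturation, and storage beyond a week makes this worse. That concerns concentration curves, so an effect on timing is our inference. However, our intercept depends on small Aβ readings, and neither a strong 3 µM signal nor tidy synthetic standards can vouch for those.

We will therefore budget one purification per run and start reactions as soon as the C99 is ready.

Uncleaved C99 competes with Aβ when their shared N-terminal antibody is limiting. We will aim to dilute samples to below 5 nM C99 and add matching C99 to the standards. At 3 µM this requires more than 600-fold dilution, which may take early samples below the linear range, roughly 0.25–20 nM for synthetic Aβ. In that event we will dilute less and establish the range again with standards containing the higher C99 concentration.

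Any run that has to use frozen substrate will be preceded by these steps.

1. We will incubate three 0.1 µM reactions, with inhibitor blanks, to an early time point.
2. We will read three twofold dilutions against their own C99-matched standards, keeping Aβ in range even if C99 exceeds 5 nM.
3. We will multiply each blank-corrected concentration by its dilution factor.
4. We will accept the stock provisionally only if replicates agree and the corrected concentrations are constant within replicate error.
5. We will compare an accepted stock once with fresh C99 before reporting kinetics.

Should fresh substrate also scatter, we will examine the age of the Aβ solutions and the activity of the enzyme, since both have been linked to erratic readings. A stock that fails will be excluded, and its delay estimates will come from newly purified C99.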